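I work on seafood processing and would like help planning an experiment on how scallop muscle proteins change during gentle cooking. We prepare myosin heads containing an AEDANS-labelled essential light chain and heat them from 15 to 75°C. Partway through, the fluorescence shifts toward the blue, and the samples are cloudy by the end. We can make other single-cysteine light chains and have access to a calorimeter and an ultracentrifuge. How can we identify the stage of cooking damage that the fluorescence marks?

Start by measuring the free labelled chain. Cloudiness makes burial in aggregates tempting, but AEDANS can emit further to the blue on a free light chain than on a bound one. Release alone could give your shift. Evidence for that direction is thin, so check it in scallop.

1. Compare unheated free and bound spectra in the same buffer, exciting at 365 nm. This matters most, because their difference predicts what release looks like. If they match, release alone cannot explain the shift.

2. Follow L = I450/I535 during heating. Normalize it from zero to one and fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)], where T0.5 is the midpoint and d is the width.

3. Heat the free chain alone. A flat L suggests that the step requires the complex.

4. Label sites near and far from the heavy-chain interface. Similar transitions favour wholesale unfolding or release over loss of one contact.

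5. Repeat with an equal mass of αB-crystallin. If clouding is delayed but the dye step is unmoved, aggregation is an unlikely cause.

6. Withdraw aliquots during heating, cool them, spin at 140,000 g for 20 minutes and run the supernatants on gels. Light chain remaining after the heavy chain has pelleted supports release. Aggregates may trap a large share, perhaps half, so recovery can underestimate it.

7. Compare the midpoint with calorimetry and with tryptophan fluorescence, I320/I365, checking that your tryptophans chiefly report on the motor domain. Omit αB-crystallin here because it contains tryptophan. Use 1°C/min throughout, since denaturation is irreversible. Look for a dye step near the first calorimetric transition, before motor-domain melting.

If these agree, report probable light-chain dissociation accompanying regulatory-domain unfolding. You will not know which comes first. Pelleting depends on aggregation and cannot time release precisely, and the dye may miss transitions that calorimetry detects.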